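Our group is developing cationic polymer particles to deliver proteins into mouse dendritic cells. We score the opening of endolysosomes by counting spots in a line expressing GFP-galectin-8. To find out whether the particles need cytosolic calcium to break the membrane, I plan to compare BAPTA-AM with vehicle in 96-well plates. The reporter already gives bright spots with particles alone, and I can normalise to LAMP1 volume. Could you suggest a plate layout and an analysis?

The most important change is to measure damage with endogenous galectin-3. Galectin-8 can need a local Ca²⁺ leak to gather on a broken membrane, so BAPTA-AM could clear your spots while the particles work as well as ever. Neither bright control spots nor division by LAMP1 volume guards against this. Galectin-3 is still recruited under chelation.

The evidence comes from immunostained human macrophage phagosomes and does not establish the effect for mouse cells, polymers or overexpressed reporters. This plan lets you check your own system.

1. Lay out six conditions by crossing particles or no particles with vehicle, BAPTA-AM or equimolar EGTA-AM. The slower EGTA tends to spare fast, local Ca²⁺ signals.
2. Fix the reporter cells and immunostain galectin-3 and LAMP1 in channels distinct from GFP.
3. Before the main run, find a particle dose and incubation time that give a distinct galectin-3 signal below saturation in vehicle wells. Expect it to favour later, larger ruptures.
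4. Detect objects in each channel separately, without using GFP spots as a mask. Record compartments with galectin-3 alone, GFP alone and both.
5. Take D as the total galectin-3-positive compartments per cell, or their proportion of all compartments if treatments change organelle numbers. Within each treatment, compute ΔD = mean D(with particles) − mean D(without particles). Repeat on independent days and pair the comparisons by day.
6. Plot the reporter on its own, including the proportion of galectin-3-positive compartments that are GFP-positive. Do not merge the markers into one score.

If GFP spots vanish while galectin-3 stays level or climbs, the likely explanation is lost reporter recruitment. A climb could mean more rupture or slower repair. If both decline, confirm reduced leakage with preloaded dextran, which is more direct than the pH-sensitive LysoTracker signal. Dextran release is worth measuring for delivery work anyway, since galectin-3 can overlook small openings.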